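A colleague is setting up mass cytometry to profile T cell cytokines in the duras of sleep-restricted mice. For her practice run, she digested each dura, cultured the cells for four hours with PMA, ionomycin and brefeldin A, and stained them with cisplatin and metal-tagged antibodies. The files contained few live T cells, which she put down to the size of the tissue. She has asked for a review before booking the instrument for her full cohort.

Most people would first pool several duras to raise the event count. That sacrifices individual mouse values and leaves a possible source of loss untouched, because dural cells reportedly survive stimulation much less well once digested. A mass cytometer records only part of what is loaded, making every survivor valuable.

She should swap her first two steps. Each whole dura should spend 4 hours at 37°C in serum-containing RPMI with PMA (20 ng/mL), ionomycin (1 µg/mL) and brefeldin A. Digestion follows, with collagenase D (2.5 mg/mL) and DNase I (125 µg/mL) for 30 minutes at 37°C. She can then filter, wash and resume her staining at the cisplatin step.

Her sparse files do not prove that the order was responsible, and the advantage has only been described informally by one laboratory. Before booking, she should process a few matched duras each way and examine viability, cytokine signal over an intact control receiving just brefeldin A, and absolute live CD4+ yield. Yield deserves particular attention, as cisplatin cannot count cells that have already fallen apart.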